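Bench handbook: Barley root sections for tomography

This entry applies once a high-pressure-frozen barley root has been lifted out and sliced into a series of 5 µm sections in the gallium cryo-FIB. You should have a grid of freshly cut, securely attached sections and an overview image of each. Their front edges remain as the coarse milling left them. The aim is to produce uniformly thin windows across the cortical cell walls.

1. **Cap the section tops first**, with about 20 seconds of organometallic platinum. Even gentle polishing through a bare top leaves grooves, probably copied from its irregularities, which lead to thickness streaks.
2. Polish each leading face through the cap. With the beam's entry surface protected, 1 nA suffices.
3. Coat that face for about 60 seconds before thinning, because a smooth face takes a continuous protective layer.
4. Check a first lamella by cryo-TEM for gap-free platinum and minimal streaking. The evidence is only qualitative, and outcomes differ between laboratories.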